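Benchtop NMR is meant to tell chocolate makers which crystals their fat contains. Given one decay function per phase, however, the software can find plenty of the α form where X-rays find none. One function probably describes the other crystals poorly, leaving signal for α to claim. Any model with a prescribed form can mislabel what it cannot describe.

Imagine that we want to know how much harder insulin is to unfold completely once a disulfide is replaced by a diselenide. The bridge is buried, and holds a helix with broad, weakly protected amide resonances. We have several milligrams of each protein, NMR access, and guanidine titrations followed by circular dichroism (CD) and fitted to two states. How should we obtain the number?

Those fits have a prescribed form too: everything melts at once. But broad, poorly protected resonances mark a helix that loosens independently, however buried its bridge. CD registers it along with the rest. Much as stray fat signal acquires the label α, tightening this helix probably acquires the label "global stability", and we would credit the core with strength it never gained.

For such a modification, the two-state CD gain can be several times too large. A predicted fivefold slowing of core hydrogen exchange may be only about 1.3-fold, although the evidence is too narrow to supply a correction factor. Measure exchange in both proteins on the same schedule, to roughly 5% precision. Divide intrinsic by observed rates to get protection factors (PF). Provided refolding outpaces exchange, the global gain is RT ln(PF_variant/PF_parent), using only the most protected amides. Seek the larger changes near the bridge in early spectra, and list those separately.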